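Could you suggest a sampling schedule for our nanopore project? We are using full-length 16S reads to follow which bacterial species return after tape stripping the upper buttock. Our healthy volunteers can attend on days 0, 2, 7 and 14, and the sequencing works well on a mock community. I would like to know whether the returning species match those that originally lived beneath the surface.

Most people would first swab the new wound as their reference. However, about 15 strips exhaust the detectable bacterial DNA there, leaving any sequencer to read mainly background.

Instead, sample three distinct patches on one buttock after 0, 5 and 10 strips, with the last representing the deep community. On the other buttock, make three 15-strip wounds and swab a different one on days 2, 7 and 14, keeping regrowth undisturbed. Reports from other groups are mixed, so pilot these counts with qPCR and use the deepest reference dependably above your negative controls.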